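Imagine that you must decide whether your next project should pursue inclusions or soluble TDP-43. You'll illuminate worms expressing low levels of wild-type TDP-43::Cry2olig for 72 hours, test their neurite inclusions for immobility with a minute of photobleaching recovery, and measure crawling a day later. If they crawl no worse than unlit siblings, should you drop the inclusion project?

You might be dropping it after testing worms without inclusions. In C. elegans neurites, these structures look immobile for six dark hours, yet vanish by approximately twelve. How they go is still unclear. Laboratories disagree in their findings, so count inclusions along equal neurite lengths yourself, in separate groups at 0, 6, 12 and 24 hours. Above all, start the crawling assay when the light goes off and finish inside six hours, with dark-kept siblings and illuminated Cry2olig-only controls. Choose your project using only measurements made while inclusions remained.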